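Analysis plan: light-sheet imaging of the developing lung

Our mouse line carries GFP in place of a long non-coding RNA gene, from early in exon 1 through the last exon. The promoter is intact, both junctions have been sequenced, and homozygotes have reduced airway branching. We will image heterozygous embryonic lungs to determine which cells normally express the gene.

Fluorescence will count as expression only after validation. A replacement beginning in exon 1 can produce the knockout phenotype yet fail to report, possibly because regulatory or splicing elements are lost. Direct evidence is limited to lacZ at Hotair, so we will test our own allele.

We will first image heterozygotes beside wild-type littermates and a proven GFP line, and locate the RNA in stage-matched wild types by in situ hybridization. Matching patterns will permit mapping. If the control fluoresces and RNA is present but heterozygotes are dark, we will map by hybridization and reserve this line for phenotyping.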